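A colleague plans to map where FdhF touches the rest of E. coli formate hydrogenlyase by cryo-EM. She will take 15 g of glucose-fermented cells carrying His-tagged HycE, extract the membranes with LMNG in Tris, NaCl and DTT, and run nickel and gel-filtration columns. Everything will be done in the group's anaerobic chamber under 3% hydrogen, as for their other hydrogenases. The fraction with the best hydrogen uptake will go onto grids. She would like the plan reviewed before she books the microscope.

The columns and buffers are fine, but the chamber would cost her the subunit she wants to see. Purified anaerobically under that much hydrogen, this complex loses essentially all its FdhF while remaining an excellent hydrogenase, so her activity screen would give no warning. My bet is that the reduced complex grips FdhF less tightly. I wouldn't count on a different lysis method, since the loss can survive that change.

Purification in air leaves FdhF on a fraction of the particles, enough to resolve its contacts with HycB and HycF. She should take the earlier of the two main gel-filtration peaks, because the later lacks the membrane subunits. Before freezing grids, she should look for an 80 kDa band eluting with the Hyc subunits and identify it by mass spectrometry.

She will pay with roughly 20-fold lower hydrogen uptake, more loss of HycC and HycD, and an impaired [NiFe] site and proximal cluster, for which I chiefly suspect oxygen. For this question she should accept that, purify in air, and report the contacts as those of the air-exposed complex.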